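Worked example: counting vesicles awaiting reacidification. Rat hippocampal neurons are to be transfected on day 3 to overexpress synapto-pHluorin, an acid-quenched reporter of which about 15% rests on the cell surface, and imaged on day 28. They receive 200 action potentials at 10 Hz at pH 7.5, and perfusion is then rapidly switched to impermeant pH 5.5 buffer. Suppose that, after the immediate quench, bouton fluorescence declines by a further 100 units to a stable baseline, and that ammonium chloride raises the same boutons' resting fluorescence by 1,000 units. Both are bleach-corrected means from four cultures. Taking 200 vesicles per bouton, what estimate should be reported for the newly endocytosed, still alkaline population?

Let's sort the reporter into three pools. Surface molecules are bright and quench as soon as acid arrives. Molecules in resting vesicles are already dark. Those in newly retrieved vesicles are bright, shielded from the buffer, and fade as the vesicles reacidify, giving our 100 units.

Could the surface pool from overexpression distort the count? If the internal 85% corresponds to 1,000 units, the resting surface contributes roughly 180. That would matter if it leaked into our slow component, but it disappears in the immediate quench, which we excluded. It is also already bright before ammonium chloride, so it is absent from that increase. Both measurements therefore refer to internal reporter, and expression level cancels as long as retrieved vesicles carry about the usual load.

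Next we compare rates. A rapid switch takes a few tenths of a second, against roughly four seconds for reacidification, so we might miss about 10% of the signal, or two vesicles. Vesicles retrieved after the switch take up acid and enter dark, adding nothing. Residual fluorescence in acidic vesicles is only a few percent and is subtracted in both measurements. Vesicles that reacidified earlier in the 20-second train are rightly excluded, because we want only those still alkaline.

We therefore take 100/1,000, or 10% of the pool, and report about 20 newly endocytosed, still alkaline vesicles per bouton at the time of the switch, assuming 200 in total. No correction for the 15% surface fraction is needed.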